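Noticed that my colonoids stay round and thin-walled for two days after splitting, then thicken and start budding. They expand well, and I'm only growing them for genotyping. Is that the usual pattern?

Yes, that's the usual pattern. After splitting, the fragments seal into thin-walled cysts of proliferating cells, then thicken and bud as the cells become columnar and crypt-like regions form. The timing varies with the Wnt activity of the medium, and since yours expand well, there's nothing to change.

For genotyping, either stage is fine. One well-grown dome, usually harvested around day four to six, gives plenty of DNA for PCR. Break it up in cold PBS, spin at about 300 g for five minutes, and remove as much gel as you can before using your usual lysis or column kit. Keep a sister well growing, or freeze a vial, until you have the result.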